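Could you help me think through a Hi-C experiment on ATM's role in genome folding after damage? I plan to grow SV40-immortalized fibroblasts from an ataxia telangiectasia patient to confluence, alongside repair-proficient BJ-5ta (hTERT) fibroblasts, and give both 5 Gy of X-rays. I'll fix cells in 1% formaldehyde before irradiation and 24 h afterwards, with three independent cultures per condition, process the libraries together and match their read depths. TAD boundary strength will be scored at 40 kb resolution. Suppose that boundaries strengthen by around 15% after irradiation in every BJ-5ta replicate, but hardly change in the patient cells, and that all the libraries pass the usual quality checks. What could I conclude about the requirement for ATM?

Could something besides ATM explain the flat response? These lines differ in donor and immortalization method. SV40 large T antigen disables p53 and Rb, whereas hTERT largely preserves those checkpoints. The patient cells may therefore keep cycling at confluence and arrest differently after irradiation, and cell-cycle composition can plausibly shift boundary strength by 15%. Three cultures of each line simply repeat that confounding.

Test BJ-5ta with and without an ATM inhibitor or knockout, ideally also restoring ATM in the patient line, and check cell-cycle profiles. Until then, you could conclude that the lines respond differently, which is consistent with an ATM requirement but does not establish one.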